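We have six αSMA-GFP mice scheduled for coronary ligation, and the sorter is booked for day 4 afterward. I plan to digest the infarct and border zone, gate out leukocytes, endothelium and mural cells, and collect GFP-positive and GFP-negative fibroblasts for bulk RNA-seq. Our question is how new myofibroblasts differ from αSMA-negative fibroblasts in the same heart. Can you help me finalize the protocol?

Change how you define the negative group. At day 4, expect most green cells to be genuine but roughly four in five αSMA-positive cells to be dark, probably because GFP lags the protein. If half your fibroblasts express αSMA, nearly half your comparator would be myofibroblasts, flattening expression differences.

1. Confirm this in a day 4 pilot, since the evidence is limited to one line. Co-stain GFP and αSMA alongside injured nontransgenic, uninjured and fluorescence-minus-one controls. Count αSMA-positive cells lacking GFP and divide by all GFP-negative fibroblasts to obtain contamination.
2. If contamination exceeds about 10%, sort on the protein. Apply fixable viability dye and surface antibodies, fix and permeabilize under RNA-preserving conditions, and stain αSMA with RNase inhibitors.
3. Collect antibody-positive fibroblasts and those negative for both antibody and GFP.
4. Trial RNA recovery beforehand, because this workflow needs validating, and use extraction and library kits suited to fixed cells.
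5. Verify that the negatives are depleted of αSMA and Acta2 RNA.

If you need live cells, validate day 10, when agreement should exceed 90% both ways, although you would be studying older myofibroblasts.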